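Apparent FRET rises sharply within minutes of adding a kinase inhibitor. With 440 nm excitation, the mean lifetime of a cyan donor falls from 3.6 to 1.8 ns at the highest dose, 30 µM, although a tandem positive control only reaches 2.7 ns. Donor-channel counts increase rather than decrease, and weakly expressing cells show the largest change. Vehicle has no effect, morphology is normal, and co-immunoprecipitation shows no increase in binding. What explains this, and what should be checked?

The inhibitor is most likely fluorescent itself, adding short-lived emission to your donor channel. Real FRET should dim the donor, whereas your counts rise. A drug signal would also dominate in weakly expressing cells and appear as quickly as the compound enters. The apparent efficiency of 50%, against 25% for the tandem, adds to the suspicion.

The quickest test is to add 30 µM inhibitor to untransfected cells and image with identical settings and timing. Measure the compound in medium too, although a dark solution doesn't clear it, because some compounds only fluoresce in membranes or when bound to protein. Then run the dose series on donor-only cells. A similar lifetime drop there shows that the effect doesn't require the acceptor. If you have polarisation optics, excite the donor and check acceptor-channel anisotropy, which real FRET should lower.

Your existing data can help as well. On a phasor plot, increasing doses should move along a straight line from the untreated position towards that of drug-treated untransfected cells. If the extra signal has the shape of the instrument response, look for scatter from precipitate leaking through the emission filter, especially at 30 µM.

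To get a usable measurement, find the lowest dose that inhibits the kinase by blotting for a phosphorylated substrate, and check the background at that dose. Better still, use a structurally unrelated inhibitor that is dark at 440 nm. If you need this compound, try a green or yellow donor with a red acceptor, exciting at about 490 to 515 nm, and check drug-only cells at that wavelength before recloning. Washing may not remove intracellular drug, and fitting it as an extra decay component is a last resort because its lifetime can vary between compartments. Trust either only if it restores the donor-only lifetime to its vehicle value.

For now, don't interpret the change as increased binding. Co-immunoprecipitation can miss transient interactions, so a smaller real effect remains possible, but subtracting the donor-only shift at the same dose won't reliably recover it, because the drug's share of the photons varies with expression and donor quenching.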